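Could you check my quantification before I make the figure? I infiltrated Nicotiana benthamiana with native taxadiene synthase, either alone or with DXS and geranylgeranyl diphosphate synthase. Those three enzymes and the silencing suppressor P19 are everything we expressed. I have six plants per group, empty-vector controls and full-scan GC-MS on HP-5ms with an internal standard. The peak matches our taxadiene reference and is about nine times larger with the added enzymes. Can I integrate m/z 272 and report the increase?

Yes, go ahead. That integration becomes misleading in this plant when HMG-CoA reductase (HMGR), especially its truncated form, is overexpressed. HMGR raises a host compound that elutes just before taxadiene and shares m/z 272, 257, 122 and 107. Your constructs contain no HMGR, and your spectrum matches the reference. DXS and geranylgeranyl diphosphate synthase also feed the plastid pathway that your synthase uses, so the gain makes biological sense. Integrate m/z 272, normalize to the internal standard and leaf mass, and report the fold change with its confidence interval across plants.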